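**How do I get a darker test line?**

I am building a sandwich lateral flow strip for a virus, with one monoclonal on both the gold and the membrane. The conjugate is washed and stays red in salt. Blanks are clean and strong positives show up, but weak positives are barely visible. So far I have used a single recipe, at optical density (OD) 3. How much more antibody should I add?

Most people would add conjugate or coat more heavily. Either can weaken your line: even washed conjugate can apparently cover a multivalent virus's epitopes before capture.

Make conjugates at 0.5, 1, 1.5 and 2 times the lowest salt-stable loading. Test each at OD 0.5, 1, 2, 4, 6 and 8, at fixed volume, with duplicate weak positives and blanks. Keep the strongest stable combination with clean blanks.

Labs get mixed results, so check both directions. Some strips peak near OD 0.5, while others improve until background intervenes around OD 4–6.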